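Can two clean results both leave out the same thing? In pet faeces, two PCR assays can report an animal-adapted Giardia while missing a type that infects people, probably because both favour the same members of a mixture. An absence is credible only once a method capable of finding the missing thing has worked.

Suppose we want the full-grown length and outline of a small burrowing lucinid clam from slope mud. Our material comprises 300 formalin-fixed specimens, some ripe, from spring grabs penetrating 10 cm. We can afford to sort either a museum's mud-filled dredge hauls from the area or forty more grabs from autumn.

Every specimen so far came through one selective step, and repeating it repeats its omissions. The grabs correspond to the assays, and any deep-lying or rare large clams to the overlooked parasite. Size would be understated. Shallow gear can miss large thyasirids, though for this lucinid that is only a suspicion.

Many small, mature clams cannot establish final size or form, so:

1. Choose the dredge hauls, checking their penetration and volume.
2. Examine large shells under any name, linking them by larval shell size and sculpture.
3. Plot proportions against length to see whether shape is still changing.
4. Trust a small maximum more if deep, bulky hauls share it. If the hauls prove shallow, call full-grown size and form unconfirmed.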